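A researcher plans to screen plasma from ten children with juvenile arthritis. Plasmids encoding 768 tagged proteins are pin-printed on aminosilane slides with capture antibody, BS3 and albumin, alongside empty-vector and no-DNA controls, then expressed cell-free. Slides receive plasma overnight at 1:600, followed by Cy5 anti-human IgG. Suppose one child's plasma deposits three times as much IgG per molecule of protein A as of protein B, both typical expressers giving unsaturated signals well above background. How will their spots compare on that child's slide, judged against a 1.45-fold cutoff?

Protein A's spot should be roughly three times as bright as protein B's after background subtraction, comfortably clearing the 1.45-fold cutoff.

The Cy5 signal follows the amount of IgG on a spot, which is the number of displayed protein molecules multiplied by the IgG bound per molecule. Both proteins are typical expressers, printed in the same mixture, made in the same lysate and captured through the same tag, so their spots should carry broadly similar amounts. They also share the plasma incubation, washes, secondary antibody and scan. Because both signals are unsaturated and well above background, the difference in binding carries through to fluorescence approximately in proportion.

Printing, synthesis and capture do vary between spots, so it is worth asking how much variation would erase the result. To pull a threefold ratio below 1.45, A's spot would have to display less than about half as much protein as B's, since 1.45 divided by 3 is 0.48. That could happen with a failed spot or a poorly expressed protein, but neither fits two typical expressers giving good signals. Even if A's spot carried 20% less protein than average and B's carried 20% more, the measured ratio would still be 2.0, and the opposite imbalance would give 4.5.

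Ordinary variation will therefore shift the exact ratio, but A will still read as the more strongly recognised protein on this child's slide.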